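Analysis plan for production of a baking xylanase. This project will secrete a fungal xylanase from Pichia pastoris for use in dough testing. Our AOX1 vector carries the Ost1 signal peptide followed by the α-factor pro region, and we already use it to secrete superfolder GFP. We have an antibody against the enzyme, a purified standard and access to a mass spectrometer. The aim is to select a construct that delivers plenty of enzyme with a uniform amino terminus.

The primary analysis will compare three leaders on the xylanase itself: Ost1 alone, the existing hybrid and the complete α-factor leader. Single-copy integrants will be induced side by side at production expression levels. We will immunoblot medium and cells, normalize to biomass, and assess cleavage by size and mass spectrometry. Constructs will be ranked by secreted amount multiplied by the fraction correctly processed.

Simply reusing the GFP vector would assume that rankings transfer, yet they can differ even between fluorescent proteins. For superfolder GFP, the pro region mostly rescues posttranslational ER entry and is dispensable behind cotranslational Ost1. The hybrid accelerates ER export and serves that reporter well in Pichia, whereas in wild-type Saccharomyces cerevisiae it yields less than Ost1 alone and loses more through Vps10. None of this identifies the best leader for a xylanase.

Published experience is inconsistent, so our own measurements will decide. The complete leader could give the most protein, while the direct fusion may be cleaved more cleanly. We will confirm the selected construct in fresh cultures before scaling up.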